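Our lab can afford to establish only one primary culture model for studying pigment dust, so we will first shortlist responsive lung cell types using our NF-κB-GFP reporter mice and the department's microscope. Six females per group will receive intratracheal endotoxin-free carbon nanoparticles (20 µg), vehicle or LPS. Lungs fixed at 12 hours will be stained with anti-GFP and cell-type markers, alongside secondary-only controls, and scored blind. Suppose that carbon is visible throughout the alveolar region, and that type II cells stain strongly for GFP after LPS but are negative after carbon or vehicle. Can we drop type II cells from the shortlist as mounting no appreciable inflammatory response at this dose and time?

Several explanations for a false negative can be set aside. Carbon throughout the alveolar region shows that delivery succeeded. The LPS result shows that type II cells can express the reporter and that fixation and staining preserve it. Ordinary GFP persists for many hours, so a substantial early burst would probably remain visible at 12 hours. Carbon can absorb light and obscure fluorescence, a problem absent from the LPS lungs, but it is unlikely to erase GFP across a whole population whose cell-type marker remains readable.

The remaining difference is how the two stimuli act. LPS drives NF-κB powerfully through TLR4 and the cytokines released by macrophages. Endotoxin-free carbon acts largely through particle surface reactivity and oxidative stress, which can engage NF-κB but also MAP kinases, AP-1 and stabilisation of chemokine transcripts. Strong staining after LPS therefore establishes that the reporter detects strong NF-κB activation. It does not establish that GFP would become visible during a weaker or differently routed response that still produces appreciable chemokine.

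That gap matters for type II cells, which are numerous and can recruit neutrophils through CXCL1 and CXCL5, so modest output per cell could be important to the lung. These genes do depend partly on NF-κB, making the negative result evidence against an LPS-sized response. However, no inflammatory output has been measured, and nothing stated shows that the reporter detects this carbon exposure in any cell type.

Dropping type II cells now would risk excluding a relevant responder from the only culture model the lab can afford. The supported reading is that they show no detectable NF-κB reporter activation at this dose and time. They should stay on the shortlist until spare sections from all three groups have been probed for Cxcl1 and Cxcl5 RNA alongside a type II marker, and be dropped if LPS induces these transcripts while carbon leaves them at vehicle levels.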